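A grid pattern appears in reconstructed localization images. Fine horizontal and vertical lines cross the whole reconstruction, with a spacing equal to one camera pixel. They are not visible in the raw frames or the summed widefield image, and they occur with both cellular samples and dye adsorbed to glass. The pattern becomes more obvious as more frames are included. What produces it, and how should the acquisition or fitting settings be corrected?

This is almost certainly pixel locking, where localizations are biased toward pixel centers or edges. More frames reveal this systematic error more clearly. Check these causes in order:

1. The estimator is biased. Replace centroiding with maximum likelihood fitting of a pixel-integrated Gaussian, with free width and background, a 7 to 9 pixel window and enough iterations to converge.
2. The PSF is undersampled. If its fitted sigma is well below one pixel, remove binning or increase magnification to reach about 100 to 130 nm per pixel.
3. The camera calibration is wrong. Check offset and gain, using per-pixel maps for sCMOS.

Refit your dye-on-glass data and histogram the fractional pixel coordinates before drift correction. Flat histograms confirm the fix. If undersampling keeps them uneven, reacquire, since blurring only hides the bias.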